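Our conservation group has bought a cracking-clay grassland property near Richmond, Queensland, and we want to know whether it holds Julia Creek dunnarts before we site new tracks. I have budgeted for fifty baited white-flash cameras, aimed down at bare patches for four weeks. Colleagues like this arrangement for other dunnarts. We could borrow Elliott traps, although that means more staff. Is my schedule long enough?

Probably not, and I would borrow the traps. Success with other dunnarts does not establish that this one will visit your cameras. For budgeting, expect about one detection per 2,000 camera-nights on occupied land, against one per 200 box-trap-nights.

1. Confirm those rates first. They rest on little evidence, experience elsewhere is mixed, and they do not apply to infrared or drift-fence setups. Obtain records for your arrangement from occupied sites, or run cameras and traps in turn on the same occupied grids. Lift the camera bait whenever you trap.

2. Work out p for each method by dividing independent Julia Creek dunnart detections by working trap-nights. Merge photographs less than ten minutes apart, and leave every other species out.

3. Evaluate your schedule with P = 1 − (1 − p)^n. At the budgeting rate, your 1,400 camera-nights have only even odds of finding residents. The effort for probability C is ln(1 − C)/ln(1 − p), which for 95% is around 6,000 camera-nights or 600 box-trap-nights.

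4. See how fragile the answer is. Recalculate at the Poisson limits of your count, then with uncertain images added. A count of four, for instance, has 95% limits of about 1.1 and 10.2. Repeat captures and sparse or patchy animals also make the formula flatter your survey.

5. Unless your check favours cameras, set 100 traps 50 m apart for seven nights in the cool, dry season, using peanut butter and bacon. One such session can still miss residents, so cover several areas and return.

6. Log what else takes up traps or triggers cameras. There are unpublished hints that cameras do better when a rat plague leaves few traps open.

7. If you find no dunnarts, give the track planners P as well. A low value means that the question remains open and needs more work with the better method. It shows neither absence nor rarity.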